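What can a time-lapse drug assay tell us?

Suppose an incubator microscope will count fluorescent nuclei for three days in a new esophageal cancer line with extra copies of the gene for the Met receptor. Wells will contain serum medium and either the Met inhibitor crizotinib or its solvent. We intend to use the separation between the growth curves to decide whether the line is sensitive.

Cells making r doublings per day follow N(t) = N(0) × 2^(rt). If a drug removes a fraction f of that rate, then

log2(control count/treated count) = f × r × t.

The separation therefore depends on control growth. When r is near zero, the curves overlap even for a drug that can block division completely.

Extra receptor genes do not guarantee a positive r. In one Met-amplified mouse mammary tumor line, proliferation stalls without the receptor's ligand, hepatocyte growth factor (HGF). Were the esophageal cells to behave likewise, they could look falsely resistant. Since results are mixed across laboratories, we must measure r with and without HGF.

Estimating f requires a drug group beside each control, giving four conditions. Wash the cells, image a baseline, and apply solvent or 500 nM crizotinib, each with and without 250 ng/mL HGF. Calculate r = log2(final count/starting count)/3. Wherever controls grow, f = 1 − r(drug)/r(control).

Repair the culture if neither control grows. Drop HGF if it changes nothing, and report both estimates if it only speeds growth. If growth depends on it, take f from the HGF wells.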